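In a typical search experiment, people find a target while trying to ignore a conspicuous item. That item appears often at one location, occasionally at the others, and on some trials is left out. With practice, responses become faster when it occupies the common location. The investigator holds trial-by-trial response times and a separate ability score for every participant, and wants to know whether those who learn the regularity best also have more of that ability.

Suppose a person has baseline time b, loses c to a distractor, and learns to avoid a fraction g of that loss at the common location. The expected times are b when it is absent, b + c at rare locations, and b + c(1 − g) at the common one.

The obvious score, S = rare − common, therefore equals gc. Even with identical g in everyone, S correlates with any ability Y that tracks c. Only the absent trials isolate capture, through C = rare − absent. Holding it constant gives

r(SY given C) = (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)].

Error in the rare mean would enter both scores, so compute them from disjoint trials. Error in C leaves some confounding, which favours estimating everything hierarchically.

Finally, reliability depends on products of people's deviations in two halves of the data. A few people extreme in both halves can dominate that sum while everyone else contributes noise. Hence, flag bivariate outliers by robust distance, and report reliability and correlations with and without them. Credit learning only when the association withstands both adjustment and exclusion.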